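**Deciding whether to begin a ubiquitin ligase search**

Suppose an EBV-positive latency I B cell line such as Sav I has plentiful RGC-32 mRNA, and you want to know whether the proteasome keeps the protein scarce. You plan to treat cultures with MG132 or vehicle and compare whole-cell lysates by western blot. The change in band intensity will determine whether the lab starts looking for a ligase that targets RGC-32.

1. **Put 300 mM NaCl in the sample buffer.** The other components are 4% SDS, 50 mM Tris-HCl pH 6.8, 10% glycerol, 5% β-mercaptoethanol, 1 mM EDTA and 0.01% bromophenol blue. Salt makes the small amount of RGC-32 in latency I cells visible. Without it, treated and untreated lanes can both be blank, concealing any accumulation.

2. **Harvest while the cells remain healthy, and use this buffer for both arms.** Salt increases the signal by itself, so mismatched buffers could mimic a drug effect.

3. **Include a latency III lysate made the same way, and probe for MYC.** The former shows that RGC-32 detection works, and a rise in MYC shows that the inhibitor acted.

4. **Establish the band's identity by knockdown.** Weak bands sometimes belong to other proteins.

5. **Load matched cell numbers and image below saturation.** Divide RGC-32 by the loading control, then treated by vehicle, to obtain the fold change.

6. **Choose the follow-up.** If RGC-32 consistently accumulates, proceed toward the ligase search. If only MYC does, examine RGC-32 translation first.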